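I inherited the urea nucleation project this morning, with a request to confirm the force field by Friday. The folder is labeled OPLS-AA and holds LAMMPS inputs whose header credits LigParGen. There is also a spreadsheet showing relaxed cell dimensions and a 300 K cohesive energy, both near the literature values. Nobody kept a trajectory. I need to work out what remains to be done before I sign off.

That header means I can't borrow OPLS-AA's reputation. LigParGen derives its own, much stronger urea charges, and I should expect a dense amorphous solid at 300 K, although blaming the charges remains an inference. The spreadsheet settles nothing, because relaxation stays near the starting structure and a disordered solid can have a convincing energy. I need trajectories. I'll run 125 cells, five per side, for at least 10 ns at 300 K and 1 bar with independently scaling axes, alongside tabulated OPLS-AA. If the molecules jam in disorder, I'm replacing the inherited model.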